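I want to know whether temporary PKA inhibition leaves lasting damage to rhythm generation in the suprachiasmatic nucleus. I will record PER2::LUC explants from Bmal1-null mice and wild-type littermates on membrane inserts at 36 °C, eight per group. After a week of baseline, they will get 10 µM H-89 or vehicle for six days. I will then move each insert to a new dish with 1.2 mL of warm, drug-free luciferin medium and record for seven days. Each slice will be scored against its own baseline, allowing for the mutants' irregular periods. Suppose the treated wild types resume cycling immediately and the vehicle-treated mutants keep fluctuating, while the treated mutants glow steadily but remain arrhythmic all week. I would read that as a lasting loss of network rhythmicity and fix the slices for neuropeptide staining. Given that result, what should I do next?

The steady glow tells you that the treated mutants still contain living cells with ATP and luciferase, so wholesale death is unlikely. Continued fluctuation in the vehicle-treated mutants argues against time in culture or the transfer as the cause. Your baseline comparison also guards against mistaking their usual irregularity for a new defect.

But has the inhibition actually ended? Moving an insert carries over the tissue, the membrane and the liquid clinging to both. Even 25 µL of old medium would leave about 0.2 µM H-89 in the new dish. That alone may do little against cellular ATP concentrations, but H-89 also partitions into cells, and six days allows plenty of time for loading. Whatever leaches out then stays in the same 1.2 mL for the entire recording. Seven days in that dish amounts to one dilution.

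The prompt recovery of the wild types seems reassuring, and it does argue against much drug remaining. However, their cells have intact molecular clocks that can cycle with weakened signalling. Bmal1-null slices depend on communication between cells to generate their fluctuations, and cAMP and PKA are part of that communication. A residue too small to stop a wild type could plausibly keep a mutant flat. The vehicle group cannot test this, since it never met the drug.

Continuing inhibition and lasting damage would therefore produce the same traces. Staining would not reliably separate them, because reduced PKA signalling can itself alter neuropeptide expression. Fixation would also destroy your chance to see whether these slices can recover.

I would keep them alive. Give all groups several generous washes over a day or two, move them to fresh dishes, and record for at least another week, looking for sustained fluctuations beyond the brief response to a medium change. I cannot say that recovery is more likely than not, but it is plausible enough to justify the delay. If rhythms return, the loss was reversible. If the treated mutants alone stay flat, your reading is much stronger, and you should fix them then.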